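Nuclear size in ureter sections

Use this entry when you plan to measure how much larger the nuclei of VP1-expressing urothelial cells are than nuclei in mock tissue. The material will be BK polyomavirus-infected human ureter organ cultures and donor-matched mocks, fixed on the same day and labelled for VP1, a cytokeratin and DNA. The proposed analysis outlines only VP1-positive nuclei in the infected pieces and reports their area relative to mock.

Selecting cells by a viral marker misleads when the response of interest lies largely outside them. APOBEC3 in these cultures is such a case: it is widespread by about day 21, mostly in antigen-negative cells around extrusion sites, so a VP1 gate loses most responders. The present question is about VP1-expressing cells alone. The gate therefore picks out exactly the population required, and adding neighbours would mix other cells into the estimate.

1. Cut infected and mock blocks at the same thickness and orientation, and stain them in one batch. Differences in processing or cutting angle can change apparent nuclear size.

2. Image fields at regular intervals with the same objective and calibrated pixel size. Choosing fields by eye favours spectacular nuclei.

3. Define the urothelium using cytokeratin. This keeps stromal nuclei out of both groups.

4. Set the VP1 threshold from mock background before measuring any areas. A fixed rule prevents nuclear size from influencing which cells you call positive.

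5. Outline VP1-positive nuclei using the DNA channel. The VP1 signal may not follow the nuclear edge, and mock nuclei must be outlined in the same way.

6. Measure mock nuclei from matching epithelial layers. Superficial cells normally have larger nuclei than basal cells, so a mismatch could imitate or conceal enlargement.

7. Exclude overlapping nuclei and those without a traceable boundary, and record how many you exclude. A dissolving nucleus has no reliable area, and readers need to know what was left out.

8. For each donor, divide the median area of VP1-positive nuclei by the median mock area. Treat donors as the replicates, since nuclei from one specimen are not independent.

9. Label the ratio as enlargement of VP1-positive nuclei, so that its scope is clear.

Run the analysis as proposed, measuring only VP1-positive cells in the infected pieces.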